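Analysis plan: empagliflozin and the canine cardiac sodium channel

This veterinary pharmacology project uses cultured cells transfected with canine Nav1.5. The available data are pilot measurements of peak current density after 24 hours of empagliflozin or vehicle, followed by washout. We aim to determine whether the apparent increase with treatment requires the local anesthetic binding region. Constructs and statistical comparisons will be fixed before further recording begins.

The primary mutant will be the canine equivalent of human Y1767A, located by alignment. In the human channel, this substitution eliminates chronic enhancement by empagliflozin and mexiletine. The F1760A equivalent will be secondary. Despite its importance for acute block, F1760 is dispensable for mexiletine's enhancement and has an uncertain role in empagliflozin's, so testing it alone could wrongly exclude the region.

Every transfection will supply both treatment arms. Following washout, we will record in approximately 15 mM sodium from −140 mV, checking availability for each construct.

We will model log peak current density against construct, treatment and their interaction, with cells nested within transfections. The primary test is the interaction for wild type versus the tyrosine mutant. Pilot variance will determine the sample needed to detect loss of a roughly 40% increase.

Provided wild type responds, a significantly smaller drug-to-vehicle ratio in the mutant, close to one, will count as support for a binding requirement. Existing evidence is indirect and may not transfer to dogs, so we will also examine gating and surface expression.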